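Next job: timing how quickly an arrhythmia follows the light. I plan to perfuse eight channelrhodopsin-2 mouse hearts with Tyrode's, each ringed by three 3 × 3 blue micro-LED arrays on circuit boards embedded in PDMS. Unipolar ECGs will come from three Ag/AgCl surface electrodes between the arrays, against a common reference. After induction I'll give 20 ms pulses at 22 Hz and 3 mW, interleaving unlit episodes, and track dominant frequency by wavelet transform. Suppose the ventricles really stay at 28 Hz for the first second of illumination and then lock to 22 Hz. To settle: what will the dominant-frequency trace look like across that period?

A surface electrode records the extracellular voltage from nearby myocardium, typically on the order of millivolts in an isolated mouse heart. The wavelet transform divides that signal by frequency over a sliding window, and the dominant frequency is whichever component is strongest. A second rhythm takes over the trace only when it outweighs the first.

The LEDs run at exactly the frequency I am looking for, so could pickup imitate early locking? It would need to rival the ventricular signal at 22 Hz. PDMS is a good insulator and separates the drive current from the Tyrode's. Capacitive and inductive coupling can still occur, but with low-impedance electrodes they give brief spikes at the pulse edges, whose small energy is spread over many harmonics. Ag/AgCl also responds to light, but these electrodes sit between arrays aimed at the heart and should receive mostly scattered light. I expect at most a weak 22 Hz band beneath the cardiac peak.

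The trace should therefore stay near 28 Hz for about the first second of illumination, then fall to 22 Hz and remain there while the ventricles follow the pulses.

The change will look slightly blurred in time. Separating rhythms 6 Hz apart takes a window of roughly 0.2 to 0.3 s, so the 28 Hz band will fade as the 22 Hz band grows, and the peak will jump or slide between them over about that interval. Unlit episodes should stay near their own arrhythmia frequency for as long as they last, without a consistent move to 22 Hz.

I will take the crossover as the locking time, which should be about 1 s after light onset, with a resolution of roughly 0.1 to 0.2 s.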